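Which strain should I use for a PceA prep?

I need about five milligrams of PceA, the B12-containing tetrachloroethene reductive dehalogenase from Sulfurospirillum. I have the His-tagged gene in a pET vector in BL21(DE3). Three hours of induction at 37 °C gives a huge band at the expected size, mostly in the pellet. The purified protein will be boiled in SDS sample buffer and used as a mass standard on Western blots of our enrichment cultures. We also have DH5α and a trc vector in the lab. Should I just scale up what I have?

Yes, scale it up.

The choice of host becomes a problem when you need this kind of enzyme to turn over. Catalysis requires cobalamin and two [4Fe-4S] clusters in a properly folded protein, and T7 expression in BL21(DE3) can deliver lots of material with hardly any activity. For that purpose, your trc vector in DH5α would be the better starting point, together with btuCEDFB on a high-copy plasmid, which can improve loading even if it is nominally T7-driven.

However, you are going to boil yours in SDS. That unfolds the protein and releases its cofactors, so your antibody will see the same polypeptide whether or not it was ever loaded. Yield and purity are the right criteria, and inclusion bodies help with both.

1. Grow a liter in LB with your antibiotic to an OD600 of about 0.6, and induce for three hours at 37 °C as before.
2. Harvest, sonicate and centrifuge the cells, keeping the pellet. All of this can be done in air.
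3. Wash the pellet twice in buffer containing 1% Triton X-100, and once without detergent.
4. Dissolve it at room temperature in fresh 8 M urea buffered at pH 8, and spin out the debris.
5. Bind the protein to nickel resin, wash, and elute with imidazole, keeping urea in every buffer.
6. Check purity on a Coomassie gel. Measure concentration with an assay that tolerates your elution buffer, preparing its standards in that same buffer.
7. Dilute well into SDS sample buffer before boiling, since hot concentrated urea modifies proteins, and freeze single-use aliquots.
8. Run a dilution series on every blot, and read your samples within its linear range.

Your standard may run slightly above the native band because of the tag, and because of the signal peptide if you kept it. Neither calls for a different strain.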